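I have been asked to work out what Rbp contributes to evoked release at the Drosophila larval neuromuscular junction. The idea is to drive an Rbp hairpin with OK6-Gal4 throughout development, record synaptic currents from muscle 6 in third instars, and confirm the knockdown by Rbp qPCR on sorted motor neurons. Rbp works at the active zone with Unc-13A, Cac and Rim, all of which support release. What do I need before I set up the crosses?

A quick write-up would credit Rbp with a defect in neurons that are short of several things. Rbp RNAi in these cells cuts unc-13 mRNA by about half and active-zone Unc-13A by about two-thirds, nearly as much as unc-13 RNAi does. The cac and Rim transcripts drop too.

So my qPCR needs Rbp, unc-13, cac, Rim and an unrelated gene, efficiency-corrected against αTub84B and EF1α, with enough independent sorts to see a 30–50% fall. I also need to sum partner staining within each Brp-marked active zone. I won't call anything preserved unless its confidence interval excludes a meaningful loss. Controls must match for driver, transgenes and insertion site.

If the losses come from active-zone components being regulated together, a second hairpin might bring them along as well, so any replacement gets the same panel. Restoring Unc-13A in the knockdown seems my best opening attempt at finding its share.

I'll add an unc-13 RNAi cross as a benchmark, and describe the recordings as a combined perturbation until I can separate the contributions.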